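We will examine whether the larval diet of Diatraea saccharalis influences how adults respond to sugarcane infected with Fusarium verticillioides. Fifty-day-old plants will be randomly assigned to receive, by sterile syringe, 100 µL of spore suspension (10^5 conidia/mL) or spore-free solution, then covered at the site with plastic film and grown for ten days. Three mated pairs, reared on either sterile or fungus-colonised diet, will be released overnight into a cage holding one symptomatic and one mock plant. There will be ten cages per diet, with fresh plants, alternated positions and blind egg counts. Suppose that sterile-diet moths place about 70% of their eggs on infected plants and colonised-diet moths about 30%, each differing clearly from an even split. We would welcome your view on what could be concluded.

The design compares two groups of moths offered the same choice, with plants randomised, positions alternated and eggs counted blind. The cage is the unit of replication, since eggs are laid in masses and are not independent choices. The analysis should therefore compare the ten cage proportions per diet, allowing for overdispersion, and test the diet effect directly.

One might ask whether syringe wounding changes a plant's attractiveness, making the mock plants a poor stand-in for healthy ones. To explain this result, the injury would have to differ between the plants on offer or between the diet groups. Here both plants receive the same puncture, volume and film, and have the same ten days to recover. Both groups of moths also meet identically prepared pairs. A shared wound cannot by itself produce a preference for either plant, let alone opposite preferences. Mock inoculation is the right control for isolating infection.

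The supposed effect is large, with infected plants receiving a little over twice as many eggs as mock plants in one group and under half as many in the other. Egg counts do not identify the cue involved or how the diet acts, but neither is needed to answer your question.

You could conclude that larval diet reverses adult oviposition preference under these cage conditions. Moths reared on sterile diet favour F. verticillioides-infected sugarcane, whereas those reared on colonised diet favour mock-inoculated plants.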